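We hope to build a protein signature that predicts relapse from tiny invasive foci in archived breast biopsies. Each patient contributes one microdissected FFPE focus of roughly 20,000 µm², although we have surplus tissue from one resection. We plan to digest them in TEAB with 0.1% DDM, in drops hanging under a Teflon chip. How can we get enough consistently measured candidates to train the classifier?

Take out the DDM before committing those biopsies, and put each focus in 13 µL of plain 25 mM TEAB. Your classifier can only use proteins you detect, and in hanging drops detection tends to be best without detergent, worsening as more is added. The small Teflon contact probably already prevents the sticking that DDM is meant to stop.

Because findings vary among labs, confirm this on your resection first. Process at least five matched regions each at 0%, 0.02% and 0.1%, search the sets separately, and adopt whichever quantifies the most proteins reproducibly.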